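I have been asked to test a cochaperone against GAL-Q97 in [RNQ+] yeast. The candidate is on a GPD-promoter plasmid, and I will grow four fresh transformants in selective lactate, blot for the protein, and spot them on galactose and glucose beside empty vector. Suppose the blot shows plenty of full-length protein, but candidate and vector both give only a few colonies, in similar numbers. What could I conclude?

Failed expression would be the first objection, and the blot would answer it.

Sparse growth after an abrupt challenge makes me ask whether the protection had time to act. A slow defence can be missed if it is launched together with a fast injury. That is how galactose-induced Hsp104 can look poor on direct spotting, yet rescue uniformly after a night in galactose, probably through gradual loss of Rnq1 seeds.

But that requires a shared start, and GPD is constitutive. My candidate will have been present for generations before Q97 appears. Nor would the colonies hint at hidden activity, since the vector would give as many.

I could conclude that this cochaperone gives no detectable suppression at this expression level under these conditions. I will equalize densities, spot tenfold dilutions directly from lactate, and report a negative if all four transformants match the vector.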